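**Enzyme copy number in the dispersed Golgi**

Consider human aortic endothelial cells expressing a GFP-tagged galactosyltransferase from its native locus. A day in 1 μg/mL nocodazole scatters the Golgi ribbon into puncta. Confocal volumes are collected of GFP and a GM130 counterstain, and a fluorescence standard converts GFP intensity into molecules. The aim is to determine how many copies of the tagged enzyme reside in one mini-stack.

The calculation must count stacks, because a punctum may contain two. In endothelial cells, roughly half the puncta may be stable pairs. A paired fraction f inflates the mean per punctum by 1 + f, or about 1.5-fold, assuming equal content per stack. The median is no remedy, since it can land in either population or between them.

1. Segment on GM130, leaving touching pairs joined.
2. Measure each object's long axis, L, after deconvolution, and convert its background-subtracted integrated GFP signal to molecules.
3. Establish the single-stack length, l, ideally by electron microscopy. Start from 0.6 μm.
4. Assign n = max(1, round(L/l)) stacks to each object. Inspect bent objects and any with n above two.
5. For each cell, calculate copies per mini-stack as Σ molecules / Σ n over the same objects.

Findings differ among laboratories, so measure and report your own paired fraction. Verify that objects scored as pairs are about twice as bright as singles, and confirm a subset by super-resolution or electron microscopy.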